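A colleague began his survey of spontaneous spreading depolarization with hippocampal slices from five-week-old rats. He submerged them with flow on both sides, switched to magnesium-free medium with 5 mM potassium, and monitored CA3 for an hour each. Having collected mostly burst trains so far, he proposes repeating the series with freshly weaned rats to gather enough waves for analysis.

He should switch to mice and keep his two-sided flow. That combination gives spreading depolarization in roughly eight slices out of ten, versus two with flow above only. Submerged rat slices rarely give it, even just after weaning, and about three quarters produce seizure-like events, so his burst trains are unsurprising. If he must keep rats, he should use a true interface chamber or trigger waves with focal potassium. Because these rates largely reflect one laboratory's experience, a short mouse pilot should precede the full order.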